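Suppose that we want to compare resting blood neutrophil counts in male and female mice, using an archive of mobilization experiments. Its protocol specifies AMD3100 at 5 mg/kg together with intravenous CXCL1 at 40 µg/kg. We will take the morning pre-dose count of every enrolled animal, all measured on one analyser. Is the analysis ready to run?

Two treatments arrive at once here, and such a pair can do harm that neither does separately. Given simultaneously, these doses can rapidly kill even wild-type mice, for unknown reasons. Giving AMD3100 20 minutes ahead has been tolerated, raising neutrophils about 10- to 14-fold. Laboratories' results differ, so anyone dosing new animals should pilot that schedule.

To distort our comparison, however, the injections would have to change the counts or decide which mice were included. They can do neither, because the blood is drawn beforehand and every enrolled animal contributes, whatever its later fate. The analysis is ready. Compare the absolute baseline counts between the sexes in the ordinary way.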